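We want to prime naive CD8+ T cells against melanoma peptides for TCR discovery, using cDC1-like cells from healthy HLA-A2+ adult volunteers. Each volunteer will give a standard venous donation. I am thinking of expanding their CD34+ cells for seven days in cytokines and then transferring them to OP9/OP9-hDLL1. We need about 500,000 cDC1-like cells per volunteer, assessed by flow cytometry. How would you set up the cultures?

I would change both the start and the feeders. Progenitors from non-mobilized adults fail to expand over a feeder-free week, and you get more cells by putting them on feeders immediately with the cytokines below. The change to prioritize is using human bone marrow mesenchymal stromal cells (MSCs) instead of parental OP9. It brings about a tenfold rise in live yield and a higher fraction with cDC1 markers. MSCs are thought to sustain growth while OP9-hDLL1 provides the Notch signal, but that explanation is unproven.

1. Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy.
2. Seed 2,250 MSCs and 750 OP9-hDLL1 cells per well in round-bottom 96-well plates, using IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol.
3. Wait 24 hours, then add 1,000 sorted CD34+c-KIT+ progenitors per well.
4. Include 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
5. Exchange half the medium, with cytokines, every six to seven days, and harvest between days 14 and 21.

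Allow for roughly 45 cDC1-like cells per progenitor, which makes your target about twelve wells per volunteer. That is a broad count, and only some will have the full phenotype, so plate extra if you intend to sort strictly.

Not every lab sees the same result, and a serum-free OP9 system can also make these cells from such blood. Before committing, split progenitors from two or three volunteers among your original plan, direct plating on OP9/OP9-hDLL1, and direct plating on MSC/OP9-hDLL1. Use identical cytokines in the direct arms, 3:1 feeder ratios throughout, and 30 Gy for parental OP9. When each has spent 14 days on feeders, count live cells and XCR1+CLEC9A+ cells per input progenitor. Take MSCs forward if they are plainly better. If they aren't, use the simplest arm that meets your priming needs.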